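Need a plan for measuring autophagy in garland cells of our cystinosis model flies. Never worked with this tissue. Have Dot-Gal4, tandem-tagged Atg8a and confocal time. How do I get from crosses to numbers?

Cross Dot-Gal4 to the tandem reporter in mutant and matched control backgrounds, then measure whole-cell GFP in third instar larvae, reading dimmer as more autophagy. Garland cells seem to degrade the reporter so fast that puncta counts and mCherry can mislead. This may not hold in every lab, so first check that Tor RNAi lowers GFP and Atg5 RNAi raises it.

For a recessive allele, both parents must carry it, and larval markers such as Tb or a GFP balancer let you pick homozygotes. For RNAi, use a control hairpin to match UAS dosage.

- Collect eggs for four to six hours and rear uncrowded at 25°C. Take feeding third instars, since wandering brings developmental autophagy. Include siblings starved for four hours on 20% sucrose to test induction.
- In PBS, pull out the mouthparts with the gut attached. Garland cells form a necklace of large, binucleate cells where the oesophagus meets the proventriculus. Leave them attached and use the proventriculus as a handle. Practise under a fluorescence stereoscope first.
- Fix for 20 minutes in 4% formaldehyde, treating all groups alike, since fixation can revive quenched GFP. For a live comparison, image in Schneider's medium within about 20 minutes, using a coverslip spacer.
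- Collect sequential channels at 63x with identical settings, keeping Tor RNAi cells above background and Atg5 RNAi cells unsaturated. Aim for five cells from each of ten larvae per group, across three independent crosses.
- In Fiji, outline cells blind in a consistent plane and record area and mean background-subtracted GFP. Average per larva, which is your n, and divide by the control mean.

Values below one suggest more autophagy, while higher values suggest less, or failed lysosomal clearance, which is plausible in cystinosis. Cell size and protein synthesis also affect brightness, so check that plain GFP under Dot-Gal4 is unchanged, and confirm key results by EM.

To separate induction from blockage, add Ref(2)P staining, which usually rises when degradation fails, and compare explants with and without bafilomycin A1, starting around 200 nM for two hours. Atg1 RNAi is a useful check that any dimming depends on autophagy.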